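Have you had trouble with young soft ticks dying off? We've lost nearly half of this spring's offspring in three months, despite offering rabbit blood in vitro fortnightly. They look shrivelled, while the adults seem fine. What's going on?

My best bet is that the youngsters aren't actually feeding, and are starving and drying out. Their short mouthparts may not get through a membrane that suits adults, and they have far smaller reserves.

At the next feed, split 30 or so between your usual membrane and Parafilm stretched as thin as it will go without leaking. Use blood at 37°C, confine them against the membrane in the dark for an hour or two, and count how many swell. If the thin one wins, switch to it and reoffer weekly to any that stay flat. If neither works, rub the membrane with rabbit hair. Check your species too, since some larvae need days attached, while Ornithodoros moubata larvae moult without feeding.

Larvae may be too small even for thin film. Those of O. tholozani will feed immersed overnight at 35°C, five per tube in 100 µL of fresh heparinized bovine blood. Afterwards, wash three times in PBS, dry and house singly. Other species or rabbit blood may not work, so try a few tubes first, and fall back on an approved host feed if necessary.

The other likely cause is dry air, which kills small ticks first. Suspect this if visibly fed ones also shrivel. Measure humidity beside the vials, aiming for about 75 to 80% for most colony species. A closed box over saturated table salt holds 75%, and is worth setting up today.

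If they engorge and then darken and die within days, try fresh, aseptically collected blood instead. Keeping fed and unfed ticks in separate vials will soon show which group you're losing.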